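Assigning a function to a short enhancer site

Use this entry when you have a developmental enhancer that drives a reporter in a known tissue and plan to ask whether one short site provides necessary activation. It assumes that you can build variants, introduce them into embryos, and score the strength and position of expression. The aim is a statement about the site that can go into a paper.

1. Build two or three different substitutions that preserve spacing. Using several guards against a quirk of one replacement sequence.

2. Remove the site together with its surroundings. This is the crucial control, since substitutions can all silence an enhancer that still works when truncated past the site. That happens in the mouse Shh limb enhancer, where the altered region probably inactivates the remainder. Include the control as a precaution elsewhere.

3. Prefer two nested truncations, because an extra 40 bp can weaken expression. If you use an internal deletion, note that it also shifts spacing.

4. Assay everything beside the full-length wild type in your own system. A truncation tolerated in transgenic mice has a chicken counterpart that is essentially inactive in electroporated chick forelimbs.

5. Compare the results. Reduction by both substitution and removal supports lost activation, although removal eliminates other sites too. If substitutions have no effect, search for redundant or different sites.

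6. If only substitutions silence, invert the surrounding segment with and without a substitution, then repeat with other breakpoints. Roughly 50 to 80 bp works for one site in the mouse enhancer. Rescue, together with an active unmutated inversion, establishes dependence on context but does not identify a mechanism.

7. Before rejecting activation, particularly when inversion fails to rescue, mutate neighboring sites alone and with the original substitution. Your site may bind an activator that offsets an adjacent repressor, and deleting such a pair can leave output nearly unchanged. Raised or restored expression points toward a repressor.

8. Edit the endogenous enhancer before declaring the region dispensable there. The shortened mouse enhancer runs a nearby reporter about normally, yet Shh, a megabase away, loses most of its limb expression.

9. Report activating input when substitutions and removal both reduce expression. When they conflict, complete steps 6 and 7 before naming the site's role.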